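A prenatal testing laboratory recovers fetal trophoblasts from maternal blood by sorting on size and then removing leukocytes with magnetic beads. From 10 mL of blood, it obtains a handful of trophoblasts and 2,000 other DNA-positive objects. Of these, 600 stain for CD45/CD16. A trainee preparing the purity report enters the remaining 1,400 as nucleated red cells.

**Question 1. Does the staining justify that entry?**

No. Bare nuclei can be big enough to travel with nucleated cells, and they offer no surface antigens to beads or antibodies. After this kind of enrichment, they can be the largest background class, well ahead of erythroblasts.

**Question 2. How should the objects be identified?**

Stain with fluorescent concanavalin A, which binds the nuclear envelope, alongside CD45/CD16, glycophorin A and CD41. Titrate the lectin against isolated nuclei and intact cells. After excluding trophoblasts, call objects positive for only one stain bare nuclei, leukocytes, erythroblasts or megakaryocytes, respectively. Bare nuclei must lack cytoplasm in brightfield, while megakaryocytes need a continuous CD41 outline and suitable morphology. This can assign over 90% of background. If coverage is far lower, revisit the thresholds first.

**Question 3. What can be reported today?**

Report 140 unidentified events per milliliter, probably including both bare nuclei and erythroblasts, with identity unconfirmed. Expectations come from limited experience in tumor cell enrichment, and pregnancy may shift the balance, so stain maternal and nonpregnant control preparations identically.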